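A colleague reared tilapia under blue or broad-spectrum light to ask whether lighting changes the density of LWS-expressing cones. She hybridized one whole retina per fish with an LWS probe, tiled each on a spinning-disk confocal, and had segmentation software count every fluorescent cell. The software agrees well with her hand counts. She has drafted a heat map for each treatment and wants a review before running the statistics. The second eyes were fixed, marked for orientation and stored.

The comparison should rest on the stored eyes. Your software counts what remains on the slide, but wholemount hybridization seems to remove photoreceptors and can leave weakly labelled patches. Hand counts of the same images share that error, and imaging the entire retina does not cure it. A difference in density or peak position could therefore reflect processing.

First, use the confocal material to assign LWS to a cone type. Overlay fluorescence on transmitted-light images of intact patches in all regions, and score the positive members per double cone and any positive single cones. Do this for each treatment, since lighting can alter expression.

Second, flatten the stored retinas without hybridizing them, photoreceptor side up. With an optical fractionator, tally pairs and single cones separately at roughly 200 systematic random sites. Aim for a coefficient of error below 0.1, and tighten the grid near peaks.

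Third, divide each tally by frame area in mm². Where LWS occupies one member of virtually every pair, its density equals pair density. Where expression is partial, you could multiply pair density by the mean positive members per intact pair in the matching region of the hybridized eye. That extension is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

Fourth, apply a Gaussian kernel matched to the grid spacing, and take peak values and positions from these new maps.

Finally, check them. A square mosaic should have about two pairs per single cone. Divide your automated densities by the morphological ones, region by region. For an opsin found throughout its cone type, values under one suggest loss or failed labelling, though shrinkage can hide either. Examine dips in brightfield. The evidence for loss is narrow, so no borrowed correction factor will do.

Should LWS prove restricted to a local subset of identical-looking cones, keep the label maps, confirm them in several fish, and call their densities probable underestimates.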